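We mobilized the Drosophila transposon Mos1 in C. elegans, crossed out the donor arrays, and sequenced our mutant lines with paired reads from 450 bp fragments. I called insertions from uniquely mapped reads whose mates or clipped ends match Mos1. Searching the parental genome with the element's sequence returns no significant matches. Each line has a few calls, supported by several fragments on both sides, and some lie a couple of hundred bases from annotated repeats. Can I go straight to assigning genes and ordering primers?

Yes, go ahead with the list you have.

This kind of calling needs extra exclusion zones when the host already carries sequence resembling the element. Human Alu searches are the familiar example. Reads from the related 7SL RNA loci match the Alu consensus, so candidates within 200 bp of those loci are removed. Ordinary pairs also reach into resident Alus, so calls lacking split reads have to be about a fragment length away from them.

Both errors require a native source of matching reads, and your search of the parental genome found none. A normal worm fragment that extends into a neighbouring repeat will still fail to match Mos1. Padding those repeats by 450 bp would only discard usable sites, possibly including the mutation you are after.

Keep your requirements for unique anchors and support from both sides. Take the breakpoint from clipped reads where available, intersect it with the gene models, and confirm each interesting site with one flanking primer and one Mos1 primer. Run parental DNA alongside as the negative control.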